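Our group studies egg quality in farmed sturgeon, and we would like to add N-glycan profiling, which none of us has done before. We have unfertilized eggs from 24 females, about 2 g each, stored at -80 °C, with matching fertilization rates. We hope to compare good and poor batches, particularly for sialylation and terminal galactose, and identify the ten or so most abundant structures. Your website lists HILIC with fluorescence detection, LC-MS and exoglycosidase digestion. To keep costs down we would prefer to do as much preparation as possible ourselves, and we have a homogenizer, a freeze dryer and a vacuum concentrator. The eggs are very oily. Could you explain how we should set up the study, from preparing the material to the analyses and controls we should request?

We suggest HILIC fluorescence profiling of all 24 females, with LC-MS and exoglycosidase digestion on a pool to identify the main structures. Pilot two samples first.

Homogenize about 200 mg per female cold, delipidate two or three times with chloroform and methanol (2:1), keeping the interface protein, then wash with methanol and dry. Avoid acid and heat, which remove sialic acids. Send 5 to 10 mg each, and keep the remaining eggs frozen.

Request PNGase F release, labeling, and digests with sialidase and beta1-4 galactosidase, with and without fucosidase. Include a process blank, fetuin, no-enzyme controls and triplicate preparations of the pool. Eggs can contain free glycans, so add a control without PNGase F.

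Randomize good and poor batches during preparation, and analyze fertilization rate as a continuous variable.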